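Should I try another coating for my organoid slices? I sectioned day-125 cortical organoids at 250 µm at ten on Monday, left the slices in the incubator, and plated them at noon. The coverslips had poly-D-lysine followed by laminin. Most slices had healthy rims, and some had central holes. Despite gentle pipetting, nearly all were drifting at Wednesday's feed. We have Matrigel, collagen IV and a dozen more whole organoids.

Blaming the cutting schedule would send you into a repeat with the likeliest fault unchanged. Timing is the first suspect when slices have floated for days or weeks before plating, because they can lose their ability to attach. Yours went from blade to glass in two hours, within the recommended 1–3 hours of recovery. So yes, go ahead and test the coating.

Treat new coverslips overnight with 0.1 mg/mL poly-D-lysine, then rinse and dry them. On the morning of sectioning, give some Matrigel, some your current laminin, and some equal volumes of 50 µg/mL laminin and 100 µg/mL collagen IV. Leave them for one hour at 37°C and rinse with saline. Matrigel and the mixture can both support attachment, whereas laminin alone needs a pilot.

Share slices from each organoid among the coatings, keeping Monday's timetable. See which stay down at the two-day feed, and look for sprouting by about day four. Keep using the slices with holes, since a healthy ring can attach after its dead core drops out.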